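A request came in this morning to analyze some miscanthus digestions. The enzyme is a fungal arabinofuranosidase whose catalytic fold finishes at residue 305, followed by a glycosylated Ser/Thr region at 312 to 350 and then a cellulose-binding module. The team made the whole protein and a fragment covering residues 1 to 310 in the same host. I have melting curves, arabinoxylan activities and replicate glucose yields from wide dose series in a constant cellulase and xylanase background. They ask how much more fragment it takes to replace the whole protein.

Most people would simply divide one equal-yield dose by the other, and I need only check the construct boundary before doing so. That division can mislead when a deletion keeps its glycosylated linker. The remnant may be a burden on biomass, and its cost then gets counted as a benefit of the binding module. Not every lab finds this, so anyone holding such a construct should test it against a linker-free one.

This fragment stops at 310, and the glycosylated region starts at 312. None of that region remains. The cut also leaves five residues after the fold, a sensible allowance for keeping its end intact. The straightforward ratio is therefore right, and I have no reason to request more cloning.

I will begin by confirming from the melting curves that the digestions ran far below either protein's transition. Next I will convert every loading to moles per gram of miscanthus and express the arabinoxylan activities per mole too. Those activities are useful context, but I will not rescale the doses by them.

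Then I will plot glucose against dose at a single harvest time, making sure each series covers a factor of a hundred or more and has enough low points for interpolation. For a yield that both proteins reach, I will read off each dose D and calculate the replacement factor as D(fragment)/D(whole).

I will repeat the calculation at lower and higher yields and use the replicates to put intervals around it. Any value from the nearly horizontal part of a curve gets flagged, because a little noise there moves the dose a long way.

My reply will describe the factor as the net benefit of the module together with its linker, for this enzyme background and solids level. If they plan to run at higher solids, they should measure it again there.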